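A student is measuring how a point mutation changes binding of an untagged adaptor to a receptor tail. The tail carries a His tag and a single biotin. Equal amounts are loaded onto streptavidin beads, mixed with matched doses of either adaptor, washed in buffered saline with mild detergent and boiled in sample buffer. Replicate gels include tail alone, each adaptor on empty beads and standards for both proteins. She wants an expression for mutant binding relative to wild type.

Divide background-corrected adaptor by recovered tail in each lane, and then compare mutant with wild type. The justification follows from how the bands arise.

1. Let B be the pmol of tail supplied, and let r be the fraction that reaches the gel after capture, washing, elution and loading. Read against its standards, the tail band gives T = rB.

2. Let f be the amount of adaptor remaining bound per retained tail. The calibrated adaptor band gives A = frB + N, where N is nonspecific recovery.

3. Estimate N from empty beads given the same adaptor at the same dose. Subtraction leaves P = A − N = frB.

4. Because B is fixed, P(mutant) / P(wild type) = [f(mutant) / f(wild type)] × [r(mutant) / r(wild type)].

5. Decide whether the second factor holds information or merely noise. When a His tag anchors bait to nickel or cobalt through stringent imidazole washes, bound prey can improve retention. Part of the binding difference then resides in r, and cancelling it makes a weak mutant look better. In that case, one compares P at fixed input and shows T separately. Here the anchor is biotin on streptavidin, which withstands saline washes whether or not adaptor is bound. The His tag plays no role in capture. Differences in r come from handling, such as aspirated beads or uneven loading, and are worth removing.

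6. Cancel r by taking P / T = frB / rB = f.

7. At each dose, calculate relative binding = [P(mutant) / T(mutant)] / [P(wild type) / T(wild type)]. Do this within each independent replicate, and report the mean and spread.

The tail-alone lanes provide a routine check, since the other tail bands should scatter around them. Some complex can dissociate during washing, so the result is a semiquantitative comparison and should not be reported as a ratio of affinities.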